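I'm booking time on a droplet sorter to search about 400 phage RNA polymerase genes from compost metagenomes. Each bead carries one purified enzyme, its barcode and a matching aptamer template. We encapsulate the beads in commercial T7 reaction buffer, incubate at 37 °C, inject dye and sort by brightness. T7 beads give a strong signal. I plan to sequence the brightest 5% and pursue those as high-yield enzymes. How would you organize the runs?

Split the library before the first sort, and run one portion at pH 6.5 and another at 7.5. Certain phage polymerases work best in a tight window around 6.5. Commercial buffer could leave their droplets two to six times dimmer, and later optimization cannot rescue beads you have already discarded. A run at 7.0 could still lose them.

Make the mixes with 40 mM MES and HEPES respectively. Confirm their pH in bulk at 37 °C, with nucleotides and magnesium added. Include T7 beads and enzyme-free beads in both.

Buffer the injected dye strongly enough to bring both sets to the same neutral pH, and check equal brightness using premade aptamer RNA. Keep hits from either sort.

Retest those in wells, dividing each one's top blank-subtracted signal by T7's top signal. Take modest performers through pH 6–9 in half steps, then confirm full-length RNA mass at your target size.

Acid preference is only thinly documented. Comparing barcodes between your sorts will indicate how much it matters in this library.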